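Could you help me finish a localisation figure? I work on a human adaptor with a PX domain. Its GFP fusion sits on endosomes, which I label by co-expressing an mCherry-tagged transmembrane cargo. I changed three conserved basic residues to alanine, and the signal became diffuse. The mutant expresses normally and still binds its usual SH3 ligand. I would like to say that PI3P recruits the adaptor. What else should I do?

Diffuse signal results from losing whatever the domain holds, and PX domains can hold proteins as well as lipids. Your SH3 control examines neither contact. TKS5 illustrates the risk: within its standard double mutant, R42A removes detectable lipid binding yet barely reduces endosomal recruitment, while R93A largely retains lipid binding but loses MT1-MMP association and recruitment.

Here is my plan.

1. Most importantly, split your triple mutant into singles. Test each, as full-length adaptor and isolated domain, for lipid binding and partner co-immunoprecipitation. Include your mCherry cargo, since the marker could be the recruiter.
2. Choose mutants that lose just one activity, and quantify their intensity in segmented endosomes at matched adaptor and cargo levels.
3. Film wild type for 15 minutes after adding 6 µM SAR405 to deplete endosomal PI3P.
4. If a partner emerges, delete its cytosolic tail in cells with no endogenous copy.

Claim the inputs on which these tests agree. Your domain's functions may prove inseparable. For now, write that recruitment needs an intact PX domain and that the lipid contribution is unresolved.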